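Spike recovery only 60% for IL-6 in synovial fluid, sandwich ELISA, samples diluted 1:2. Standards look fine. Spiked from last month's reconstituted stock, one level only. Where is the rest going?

Most likely the IL-6 is still there but masked by the matrix, since synovial fluid at 1:2 is viscous and protein-rich. Your spike stock is the other main suspect.

To separate them, spike the same amount into assay diluent and into fluid at 1:2, 1:4, 1:8 and 1:16, with unspiked partners and a freshly reconstituted standard curve.

1. If the diluent spike is fine and recovery improves with dilution, it is matrix interference. Use the lowest dilution giving 80 to 120% recovery. If that costs too much sensitivity, treat the fluid with hyaluronidase, centrifuge it, and include an enzyme-treated standard as a control.
2. If the diluent spike is also low, the stock has probably lost activity through storage, thawing or adsorption. Use a fresh vial and freeze single-use aliquots with carrier protein.
3. If recovery is poor only in samples with high native IL-6, the total may be near the top of the curve, or the spike too small to measure by subtraction. Dilute further and use three spike levels, the lowest roughly matching the native concentration.

Use positive displacement or reverse pipetting, and keep the spike below 10% of the volume. If recovery stays low, try standards in IL-6-depleted pooled fluid or a kit with a different antibody pair.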